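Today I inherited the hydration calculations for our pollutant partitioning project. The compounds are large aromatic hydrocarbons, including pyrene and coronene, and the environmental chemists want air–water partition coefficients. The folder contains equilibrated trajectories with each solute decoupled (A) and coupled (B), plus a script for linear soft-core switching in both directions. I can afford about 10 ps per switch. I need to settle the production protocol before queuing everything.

Coronene has to displace a lot of water in very little time. Under the existing script, some will remain inside until late and then be expelled irreversibly. I want coupling that strengthens whenever the water falls behind.

Enveloping distribution sampling on top of soft-core does that:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], where β = 1/kT.

First I need each compound's end-state means μ and standard deviations σ of ΔU = U_B−U_A, using the switching energy definitions and checking that singular overlaps don't dominate. My target will travel as E = (1−λ)μ_A + λμ_B, and I'll try s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

That minus sign is essential. Trapped water raises ΔU above E, which then increases coupling and clears the space early. Positive s would favor the state already lower in energy.

I'll ramp λ linearly both ways, accumulate work including the shifting offset, apply Bennett's estimator, and add E(1) to the A-to-B value.

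I expect a partial reduction in dissipation, mostly on insertion. Support comes from just one force field, so I'll first compare (⟨W_forward⟩ + ⟨W_backward⟩)/2 against the old script.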